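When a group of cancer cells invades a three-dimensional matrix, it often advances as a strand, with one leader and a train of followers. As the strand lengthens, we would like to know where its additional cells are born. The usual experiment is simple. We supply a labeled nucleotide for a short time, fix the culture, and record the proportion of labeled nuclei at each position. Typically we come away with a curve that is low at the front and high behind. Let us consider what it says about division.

It says less than you might think, because hours separate replication from mitosis, and cells tend to spend those hours moving forward. The position with the least labeling can have the most divisions. A two-color FUCCI reporter blurs the very distinction we need, lumping S with G2 as well as G0 with G1.

We begin, then, by pulling the phases apart at each rank. EdU gives us S, and phospho-histone H3 gives us M. Cytoplasmic cyclin B1 in the absence of that histone mark gives us G2. Ki-67 tells us who is cycling.

Now comes the crucial comparison. Alongside the raw fractions, draw G2/S and M/Ki-67. Cells that hold their places and keep the same phase timing produce constant ratios. Higher values in front suggest drift, however many leaders are quiescent. For divisions per cell, though, read the raw mitotic fraction.

We can also put a clock on G2. Label for periods from 15 to 120 minutes and fix immediately. Recent arrivals in G2 contain EdU, while earlier arrivals do not. Drift makes the distribution shift from S-like to front-heavy with age, although late S cells can muddy the youngest group.

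Then we watch. Divisions per cell-hour at each position rule out mitosis merely lasting longer. We synchronize some hundred tracks on division and average backward in time, using signed velocity relative to the moving tip. Keep the sign, because speed alone hardly differs between phases. The forward bias should appear only in G2.

Last, we ask whether the numbers add up. Each phase fraction obeys ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, with x the distance behind the tip. Measure diffusivity D and velocity V from tracks, add negative velocity in G2, derive transitions from phase durations, and double cells at mitosis. Fit cycle entry by position to the S curve and compare the resulting mitoses with observation.

Results vary among laboratories, and scratched monolayers may show no mismatch, so confirm this live in whatever system you use.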